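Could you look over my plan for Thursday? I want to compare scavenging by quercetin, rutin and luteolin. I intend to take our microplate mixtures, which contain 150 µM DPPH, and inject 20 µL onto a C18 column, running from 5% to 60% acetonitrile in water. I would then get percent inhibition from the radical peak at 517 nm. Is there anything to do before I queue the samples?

A quick run would credit your flavonoids with radical that the separation destroyed. Such an aqueous gradient converts DPPH to DPPH-H, and at 150 µM all three compounds could look completely effective, until you found the control empty too. Even 1 mM can disappear. Shortening the run will help little, because water content matters much more.

Spend Thursday morning on DPPH alone. Inject 0.5, 1, 1.5, 2, 2.5 and 3 mM in methanol, keeping your gradient and 20 µL volume, with no acid. Graph the radical's 517 nm area divided by the 330 nm area of the earlier DPPH-H peak. Use a concentration beyond where that ratio stops rising, provided the detector is still linear. I would expect 2.5 mM to serve, though the threshold is poorly established outside one system.

If it does, mix five volumes of 3 mM DPPH with one of 3 mM flavonoid and wait 50 minutes. Include flavonoid dilutions, since strong scavengers will remove most of the radical. Then calculate 100 × (control area − sample area)/control area.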